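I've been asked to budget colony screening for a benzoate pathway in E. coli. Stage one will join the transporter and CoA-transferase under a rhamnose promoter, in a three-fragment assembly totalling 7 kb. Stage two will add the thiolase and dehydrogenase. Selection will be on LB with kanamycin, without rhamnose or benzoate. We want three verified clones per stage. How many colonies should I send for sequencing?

Assembly complexity is the obvious worry, but three fragments and 7 kb are routine.

Any number I calculate, though, assumes that correct clones grow as well as wrong ones, because their genes are "off". That word usually means turned down, and circumstances can make a lot of what's left. I think of iron-sulfur enzymes that lose a cysteine holding their cluster and still work, probably because generous chemical rebuilding compensates for the weaker grip.

What's left here? Some basal transporter and transferase, plus traces of benzoate derivatives from yeast extract. E. coli has no way to use benzoyl-CoA and little CoA to spare, so stage one probably starves itself of the cofactor. Survivors would tend to be empty vectors and mutants. My estimate would be too optimistic, and multiplying it might only buy more wrong sequences. I have no success rate to calculate from.

So I'll change the stages before costing them. The full plasmid should be easier to obtain than the two-gene one, because the downstream enzymes turn benzoyl-CoA into thioesters that hydrolyze more readily. Even low activity may cover so small a flux. I'll clone those enzymes first, then add transporter and transferase. I'll budget our ordinary screen as a starting allowance, along with a thioester assay and an uptake test against a transporter-free control for the three final clones.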